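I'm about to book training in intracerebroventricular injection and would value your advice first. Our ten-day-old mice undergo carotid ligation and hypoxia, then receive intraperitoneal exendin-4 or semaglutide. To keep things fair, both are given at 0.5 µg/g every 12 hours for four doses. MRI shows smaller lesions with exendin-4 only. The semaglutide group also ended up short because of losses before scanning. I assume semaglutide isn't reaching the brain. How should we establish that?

The missing animals are in the group that received a long-acting drug on a short-acting drug's schedule. Even one 0.5 µg/g injection of semaglutide can leave an injured pup hypoglycaemic for a day or longer, and your repeat doses will accumulate. Exendin-4 can be tolerated at that same dose. Since a shortage of glucose deepens brain damage, your MRI may show benefit and harm offsetting each other. Postpone the training and do the following.

First, and above all, get a blood glucose profile for both drugs and vehicle in pups that have undergone the injury. Sample before treatment, then at 30 minutes, 2 hours and 24 hours.

Second, list the deaths in each group beside the lesion volumes, stating that the scans describe survivors only.

Third, treat any fall with oral glucose at an initial 2 mg/g, and let repeat readings guide further feeds.

Fourth, titrate the drugs independently. Cut semaglutide to one injection and try 0.1, 0.25 and 0.5 µg/g, looking for smaller lesions with normal glucose and no excess mortality.

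Fifth, address your penetration question by comparing brain cAMP with vehicle 30 minutes after injection. The marker is indirect, but both drugs can raise it in uninjured pups by the intraperitoneal route. Injecting under the skin slows semaglutide's action without removing the glucose risk.

Sixth, cross vehicle, 0.5 µg/g and the chosen lower dose with the presence or absence of glucose. If supplementation uncovers protection at 0.5 µg/g relative to supplemented vehicle, hypoglycaemia was probably hiding it. Keep these arms, because the existing evidence is limited and leaves dose reduction and glucose support entangled.

Seventh, record body temperature once pups are back with their mother, so that you do not credit the drug with protection due to cooling.

If glucose never falls, exposure, timing and sample size become the leading questions.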